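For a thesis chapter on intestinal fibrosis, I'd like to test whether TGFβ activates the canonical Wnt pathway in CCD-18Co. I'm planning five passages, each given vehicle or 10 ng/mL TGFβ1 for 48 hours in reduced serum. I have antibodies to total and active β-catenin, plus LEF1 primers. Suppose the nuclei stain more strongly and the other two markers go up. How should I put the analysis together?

All three could go up with the pathway still off. In CCD-18Co, this treatment increases β-catenin on both sides of the nuclear envelope, along with active β-catenin and LEF1, yet TOP/FOP reporter activity doesn't increase and AXIN2 falls. Why the extra protein fails to drive those targets is unknown. Other groups' results are mixed, so let your own cells decide.

Most importantly, order AXIN2 primers. Sample vehicle, TGFβ and 5 µM CHIR-99021 cultures, all in equal serum, at 6 hours for transient activation and again at 48.

Next, counterstain with DAPI and a cell-filling dye. Measure mean β-catenin inside the nucleus and in the rest of the cell, subtract each region's secondary-only value, and divide the first by the second. Present that ratio with both means, paired by passage. Validate it with APC versus non-targeting siRNA at 48 hours.

Trust a negative only once CHIR-99021 raises AXIN2 and APC knockdown raises the ratio. If TGFβ then raises neither despite stronger staining, write the chapter around accumulation without detectable canonical activation. If it raises AXIN2, go on to TOP/FOP to confirm activation.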